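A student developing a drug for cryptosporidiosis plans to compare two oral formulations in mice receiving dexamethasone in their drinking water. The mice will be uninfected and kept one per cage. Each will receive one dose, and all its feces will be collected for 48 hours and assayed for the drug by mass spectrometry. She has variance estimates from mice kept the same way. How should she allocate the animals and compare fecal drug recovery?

**1. How should she allocate the mice?**

She should randomize individual mice to the two formulations and keep them in separate cages as planned. Each animal then provides a complete fecal collection and one independent value, the amount of drug recovered divided by the amount given.

**2. When does single housing undermine work on this disease, and does it here?**

It is a problem when the outcome is oocyst shedding by dexamethasone-immunosuppressed mice given *Cryptosporidium parvum*. Those mice shed less often and in far smaller numbers alone, so controls may offer little for a drug to reduce. Such experiments normally call for cages of four, individual sampling and analysis by cage. Her mice carry no parasite and her outcome is drug recovery, so there is no shedding to lose.

**3. How should she size and analyze the comparison?**

An ordinary two-sample power calculation is suitable, because her variance estimates come from matching conditions and there are no cagemates to adjust for. She should compare mean recovery with a two-sample test and confidence interval, counting each mouse as one replicate.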